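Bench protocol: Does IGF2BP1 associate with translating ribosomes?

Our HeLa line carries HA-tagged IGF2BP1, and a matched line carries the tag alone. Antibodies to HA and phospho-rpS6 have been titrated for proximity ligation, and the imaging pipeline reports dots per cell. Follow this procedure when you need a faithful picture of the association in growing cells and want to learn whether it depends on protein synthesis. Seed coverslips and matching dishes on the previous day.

1. Limit the stabilizing treatment to 100 µg/ml cycloheximide for 15 minutes at 37 °C, with fixative ready when the timer ends. A harder block can lose the regulator even while ribosomes remain on the message. Do not swap in untested emetine, because its irreversibility offers no protection against that loss.
2. Give another set only vehicle. Fixative can capture the association by itself, which makes this set your reference.
3. Treat a third set with 200 µg/ml cycloheximide for one hour and a fourth with puromycin. At this exposure cycloheximide serves as a disruption control, while puromycin takes translating ribosomes apart. A translation-dependent signal should drop clearly in both.
4. Blot the matching dishes for phospho-eIF2α and total eIF2α. A higher ratio points to initiation arrest, meaning that the cells have probably left the state you wanted to record.
5. Measure HA-IGF2BP1, phospho-rpS6 and total rpS6 in those lysates, because dot numbers also respond to how much epitope is available.
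6. Express each arm as (treated − tag-only)/(vehicle − tag-only), using dots per cell. This gives the fraction of specific signal that remains.
7. Approve the stabilizing condition only when that fraction is close to one and eIF2α phosphorylation is at baseline, since the aim is to leave the cells' state intact. Otherwise, shorten, dilute or omit the treatment.
8. Verify the association on sucrose gradients, which do not rely on ligation. Look for IGF2BP1 in polysome fractions after the brief cycloheximide treatment and for its departure after puromycin.

Treat these expectations as directional, because they were drawn from a single protein. The separate contributions of dose and time are unknown, as is whether eIF2α phosphorylation causes the loss. Revalidate before applying this page to core ribosomal proteins, nascent chains or factors that stalled ribosomes recruit.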